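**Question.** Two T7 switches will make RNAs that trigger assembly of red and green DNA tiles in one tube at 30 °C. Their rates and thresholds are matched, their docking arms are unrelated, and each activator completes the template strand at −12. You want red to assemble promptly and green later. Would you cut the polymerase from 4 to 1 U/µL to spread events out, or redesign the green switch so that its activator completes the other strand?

**Model answer.** Cross-activation is the usual concern with two switches, but the unrelated docking arms give each activator its own partner.

The important distinction is that one option changes something both genes share, while the other moves a backbone break within just one gene's recognition site. Moving a break across a duplex can seem an empty change, since the sequence stays the same. Yet an enzyme may rely unequally on the two strands, which makes the position of the break a possible rate control.

Here, less polymerase slows both genes. Being matched, they would still cross their thresholds together, so the colours would assemble at the same time, only later. The redesign affects green alone.

Its direction has to be known from experiment. At −12 in a T7 promoter, a template nick gives nearly intact performance, while a non-template nick roughly doubles the response time at 30 °C. Weaker polymerase binding is a plausible but unproven explanation.

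Choose the redesign. Leave red with its continuous non-template strand. Give green a continuous template strand, and let its activator complete the non-template strand. Keep the polymerase at 4 U/µL and add each activator at least equimolar to its gene. Record both onset delays and half-response times to confirm that the gap is long enough for red to assemble first.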